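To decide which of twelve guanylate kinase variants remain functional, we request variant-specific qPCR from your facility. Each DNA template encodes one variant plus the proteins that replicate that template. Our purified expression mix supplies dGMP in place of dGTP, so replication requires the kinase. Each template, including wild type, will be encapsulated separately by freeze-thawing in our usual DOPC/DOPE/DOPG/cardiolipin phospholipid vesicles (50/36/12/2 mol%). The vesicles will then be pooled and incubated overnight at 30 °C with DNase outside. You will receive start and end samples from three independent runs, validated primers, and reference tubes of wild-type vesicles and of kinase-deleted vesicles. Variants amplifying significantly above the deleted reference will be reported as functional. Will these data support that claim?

Amplification identifies a working kinase only if each template depends on the enzyme it encodes. Could templates end up sharing a vesicle? They are encapsulated separately, the negatively charged membranes discourage fusion, and DNase destroys escaped DNA, so I expect little mixing. Could contaminating dGTP or kinase in the expression mix support replication? Possibly, but the deleted reference would show that background too. Primer differences also seem minor, since the primers are validated and each variant is compared with its own starting level.

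But does the kinase's product stay where it is made? An active variant turns dGMP into dGDP, which the mix converts to dGTP. A perfect bilayer would retain these charged molecules. These vesicles, however, have been freeze-thawed and will spend a night at 30 °C in contact with concentrated proteins and magnesium. Transient defects can pass nucleotides while retaining DNA and enzymes. Any vesicles that burst could also release kinase into the surrounding solution, where DNase would do nothing to stop it.

Would enough reach an inactive neighbour to matter? A vesicle four micrometres across holds about 30 femtolitres, so one micromolar dGTP is roughly 20,000 molecules. Copying a template of a few kilobases takes about 2,000. Low concentrations would slow the polymerase, but a modest continuing supply could support several copies overnight, and an inactive variant still makes its own replication proteins.

Would the references reveal this? The deleted vesicles sit in their own tube, with no producers to feed them. A dead variant in the pool could therefore exceed that reference in all three runs.

As planned, I don't think the data will support the claim. I am unsure how large the leakage will be, but confident that these controls cannot distinguish it from weak activity. I would add separately encapsulated, kinase-deleted vesicles with a distinguishable amplicon to the pool, and call variants functional only if they exceed that internal reference. If it amplifies nearly as well as wild type, I would incubate the variants separately.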